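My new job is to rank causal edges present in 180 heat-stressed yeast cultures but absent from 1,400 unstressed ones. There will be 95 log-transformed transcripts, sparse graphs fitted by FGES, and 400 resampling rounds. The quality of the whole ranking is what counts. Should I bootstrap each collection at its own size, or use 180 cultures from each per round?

I'm subtracting two detection rates, and the one being subtracted rests on far more data. Bigger samples tend to put more edges into a graph. Discarding observations therefore hurts on the side where I need to find something, but can help on the side that counts against it.

Here my evidence comes from the stressed cultures, which stay at 180 either way. Fitting all 1,400 unstressed cultures tends to raise the deduction, so I could overlook real stress-only edges.

I'll take the second route: bootstrap the stressed set with replacement, draw 180 unstressed cultures without replacement each round, and rank by stressed minus unstressed frequency. I expect a similar or better area under the ROC curve. If I'm later asked for unstressed-only edges, I'll bootstrap both at full size, since downsampling in that direction usually costs more in power than it saves in bias.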